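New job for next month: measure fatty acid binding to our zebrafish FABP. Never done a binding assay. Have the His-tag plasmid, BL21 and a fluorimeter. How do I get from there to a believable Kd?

I'd use displacement of the fluorescent probe ANS.

- Express overnight at 18 °C with 0.3 mM IPTG, then purify by nickel and gel filtration.
- Delipidate with Lipidex 1000 at 37 °C, because bound bacterial fatty acids can survive both columns and distort affinities. A gel won't show them, so check that a second pass leaves ANS binding unchanged.
- Titrate 1 µM protein with 0 to 100 µM ANS (excitation 370 nm, emission 475 nm). Subtract protein-free blanks, correct for inner filtering and fit the probe's Kd.
- Hold ANS near that Kd and titrate fatty acid, keeping ethanol below 1%. Fit an exact competition model, since tight binding depletes free ligand.

Start with oleate, handled in glass, alongside an ethanol-only control. Believe the Kd when it holds across two preps and two protein concentrations. If ANS barely responds, try DAUDA, or ADIFAB, which reports free fatty acid directly.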